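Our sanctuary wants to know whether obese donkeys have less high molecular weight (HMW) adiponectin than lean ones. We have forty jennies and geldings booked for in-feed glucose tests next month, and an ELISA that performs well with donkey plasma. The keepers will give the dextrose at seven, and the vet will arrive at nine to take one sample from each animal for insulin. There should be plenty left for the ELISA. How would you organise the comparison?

Ask the vet to come before seven, because the adiponectin sample should precede the dextrose. In horses and ponies, this meal pushes HMW adiponectin up by something like 20–50% in two hours, although total adiponectin stays about level. Whether donkeys respond alike is uncertain, but you cannot assume that nine o'clock plasma represents rest.

Bleeding everyone at the same hour won't protect you. In horses and ponies the rise varies with sex and body size, and some show none, so it could create or conceal a difference between your groups. No single correction factor would remove it.

Keep the donkeys off forage and concentrates for three hours, avoiding a prolonged fast. Bleed them just before the meal for HMW adiponectin, insulin and glucose, and again two hours later for insulin and glucose. Compare obese and lean animals using the pre-meal adiponectin, allowing for sex.

To learn whether donkeys show the rise, assay both samples, subtract each animal's first value from its second, and apply a Wilcoxon signed-rank test to the differences.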